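**Detecting Imd hyperactivation in Drosophila by qRT-PCR**

In adult females six hours after injection of about 10,000 CFU of *Providencia rettgeri* or 1,500 CFU of *Listeria monocytogenes*, losing the negative regulator Pirk or Pickle raises *Attacin D* (*AttD*) above infected wild-type levels without raising *DiptA* or *DiptB*. Reading only Diptericins therefore makes a real regulator look irrelevant. Results differ between labs, so check this in your own setup.

Diptericins may already be maximally induced. Alternatively, these regulators may affect them mainly at other times, or only weakly.

Toll input also hides Pickle loss, because Pickle represses only transcription driven by Relish alone, and a transcript's dependence on Toll changes with the stimulus. *AttD* depends on Imd alone in both infections. *Defensin* depends on Imd alone after *Listeria* but on both pathways after *P. rettgeri*, where it reveals Pirk loss and misses Pickle loss. Even *AttD* depends on both pathways, and misses Pickle loss, after co-injection of heat-killed *Escherichia coli* and *Micrococcus luteus*. For a new stimulus, test candidate transcripts in *Relish* and *spätzle* mutants, and prefer those whose induction needs only *Relish*.

Diptericins remain appropriate for asking whether Imd signaling is induced or abolished, or when they already show a controlled increase in your mutant. They also rise several thousandfold when Pickle is depleted in unstimulated S2* cells. Whether *AttD* does better with other regulators, doses, times, males or larvae is not established, but it is cheap to add, so include it anyway.

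To check your readout, measure *AttD*, *DiptA* and *DiptB* in the same cDNA at your own dose and time. Compare wild type, your mutant and a known derepressed line, such as a *pirk* mutant. Include unchallenged flies of each genotype, and express results relative to infected wild type. If Diptericins reveal the known line, keep them alongside *AttD*. If no transcript does, change the time, dose or transcript before trusting a negative result. A transcript that reveals Pirk loss can still miss a Pickle-like regulator if it also depends on Toll. Confirm any phenotype over a deficiency or by rescue, because genetic background can distort a single transcript's response.

For these two infections, make *AttD* your primary readout, confirm that it exceeds infected wild-type levels in the known derepressed line, and do not require Diptericins to agree with it.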